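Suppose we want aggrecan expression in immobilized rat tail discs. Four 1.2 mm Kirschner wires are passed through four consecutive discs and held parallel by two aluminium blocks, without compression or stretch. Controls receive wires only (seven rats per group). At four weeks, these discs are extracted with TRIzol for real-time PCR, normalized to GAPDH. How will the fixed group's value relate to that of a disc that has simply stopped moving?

A cell in one of these discs first experiences a wire being driven through its tissue. A rat tail disc is only roughly 1 mm high and 3–4 mm across, so a 1.2 mm wire tears the annulus, displaces much of the nucleus and releases its pressure. Over the following days, surviving cells encounter inflammation and loss of hydrated matrix. By four weeks, many nucleus cells are likely to have been lost or replaced by fibrous repair cells that express little aggrecan.

Wires placed through vertebrae would cause only an indirect, probably modest disturbance to neighbouring discs. Here the pierced discs are themselves extracted, and smaller punctures are routinely used to induce degeneration. Injury is therefore likely to rival or exceed the effect of stillness. GAPDH normalization cannot correct for the changed cell population.

The wire-only controls share the wound, but do not allow it simply to be subtracted. Their wires can move within damaged tissue, whereas the blocks splint it. Fixation could thus reduce continuing injury, and aggrecan may already be too low in both groups to reveal a further decline.

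The fixed group's aggrecan value will most likely be substantially lower than that of an intact disc that has simply stopped moving. It represents a punctured, degenerating disc under fixation, and could be similar to or even above the wire-only value. To measure immobilization, the wires should pass through the vertebral bodies, with placement checked radiographically, and the intact discs between them should be compared with those of similarly pinned, unfixed controls.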